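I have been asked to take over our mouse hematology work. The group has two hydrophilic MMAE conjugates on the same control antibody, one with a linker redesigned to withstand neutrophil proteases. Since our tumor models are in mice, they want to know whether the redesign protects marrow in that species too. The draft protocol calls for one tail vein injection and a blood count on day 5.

If both groups look normal on day 5, I will have learned little about cleavage. Acute suppression appears mostly to reflect hydrophobicity and nonspecific uptake. Protease-related damage seems to need repeated exposure, so the draft could dismiss a useful linker.

I will first confirm comparable loading, antibody exposure and hydrophobicity. The essential change is to inject vehicle or conjugate on days 1, 8, 15 and 22, with six mice per arm. I will take small samples for neutrophils and reticulocytes before dosing on days 8 and 22, then collect blood, sternum and femur on day 29. Counts that start together and separate late, with poorer marrow cellularity in the cleavable arm, would support the redesign.

The schedule has only slender support, from rats, so 10 mg/kg at four drugs per antibody needs a tolerability pilot here. Mouse plasma also contains a carboxylesterase that cuts some peptide linkers. I will check plasma stability and free MMAE, and avoid attributing any difference to a particular enzyme.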